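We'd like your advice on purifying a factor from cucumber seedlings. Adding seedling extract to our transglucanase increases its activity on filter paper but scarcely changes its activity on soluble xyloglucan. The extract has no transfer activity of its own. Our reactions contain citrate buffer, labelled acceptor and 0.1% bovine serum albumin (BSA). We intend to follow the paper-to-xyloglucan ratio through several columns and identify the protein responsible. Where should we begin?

Begin by finding out whether ordinary protein does the same thing. In 0.1% BSA, much of your enzyme may be bound unproductively to paper. Any protein that blocks binding could then raise your ratio, and you might spend months purifying a blocker. BSA itself, at around 3%, can produce your pattern.

1. Without extract, measure both donors across 0, 0.1, 0.5, 1, 3, 5 and 10% BSA. Use a constant 20 µl for every 20 mg of paper.

2. Check binding, which is a likely explanation rather than a proven one. Omit acceptor and keep enzyme on moist paper overnight at each level. Soak it out in buffer for six hours, then assay on xyloglucan. Express the result as a fraction of a parallel no-paper control. A fraction that increases with BSA supports binding.

3. Choose the lowest concentration that brings paper activity close to its ceiling, and retest the extract there.

If stimulation survives, purify with that much BSA in every assay. If it disappears, simple blocking is the likelier explanation.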